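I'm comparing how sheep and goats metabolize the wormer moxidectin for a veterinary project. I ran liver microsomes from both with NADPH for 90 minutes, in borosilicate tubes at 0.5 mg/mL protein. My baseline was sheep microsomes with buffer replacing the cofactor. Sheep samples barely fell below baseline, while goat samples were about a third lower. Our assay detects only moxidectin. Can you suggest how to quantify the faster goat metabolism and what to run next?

Your goat samples are being judged against a baseline made with sheep microsomes. Moxidectin is very hydrophobic, and background losses of such drugs can differ by tens of percentage points from one preparation to another, even with matching glass and protein. The entire goat effect might appear without any metabolism. For now, state the percentage recovered, call goat metabolism undetermined, and attach no ballpark value.

Here is the plan:

1. Run replicate goat and sheep incubations, each with and without NADPH, beside drug in buffer alone.
2. Sample immediately and at intervals, avoiding plastic and keeping extraction uniform. Compare the first measurement with the amount added.
3. Within each species, take 100 × (drug without NADPH − drug with NADPH) / starting drug.
4. If background or noise is comparable to that result, develop a metabolite assay with authentic standards and compare early, linear formation rates.

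The evidence behind this concern is limited and may not extend to moxidectin. The goat tubes without NADPH will test it directly.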